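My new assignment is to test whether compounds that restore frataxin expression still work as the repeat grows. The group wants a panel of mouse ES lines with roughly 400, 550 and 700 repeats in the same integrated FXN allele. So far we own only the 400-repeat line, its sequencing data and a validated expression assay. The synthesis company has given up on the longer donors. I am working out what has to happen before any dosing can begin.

Everything depends on growing the tract inside the cells. My instinct is to nick it and protect the flanks, but what works for C9orf72 may give no gains at FXN. I will make one double-strand break with wild-type Cas9 instead. That should preserve most tracts and add about 100–240 repeats in a few percent of clones, so reaching 700 will probably take at least two rounds.

For each round, I will combine 120 pmol of protein with 230 pmol of a guide cutting about 15 bp from the tract, then electroporate two million cells. They go onto feeders, then gelatin two days later. On day ten I will pick 200–300 colonies for PCR against their parent, followed by long reads of candidates.

Small indels are likely, so I must resequence the guide site before cutting again and dose cut but unexpanded siblings as controls.

The supporting data are sparse, other groups' outcomes are mixed, and a second round is not guaranteed. I will measure my own frequency p and pick ln(0.05)/ln(1−p) colonies for a 95% chance of a hit.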